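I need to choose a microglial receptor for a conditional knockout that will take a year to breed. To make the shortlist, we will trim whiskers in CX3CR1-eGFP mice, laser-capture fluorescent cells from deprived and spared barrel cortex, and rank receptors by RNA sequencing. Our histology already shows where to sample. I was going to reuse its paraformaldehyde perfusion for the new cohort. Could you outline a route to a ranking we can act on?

Replace the paraformaldehyde with sucrose and keep these brains unfixed. Fixation gives less RNA, of poorer quality, making scarce receptor transcripts harder to rank. Simply snap-freezing would probably leave your cells too dim. With sucrose, they remain distinguishable after solvent treatment, and an RNA integrity number above 8 is realistic.

Flush each mouse with 20 ml of phosphate-buffered saline (PBS) and then 20 ml of 20% sucrose/PBS. Hold the brain in 30% sucrose/PBS in the refrigerator until morning, then freeze it in isopentane at −40 °C.

Dehydrate 8-µm sections for a minute apiece in 70%, 95% and two 100% ethanols, then twice for five minutes in xylene. After at least an hour of vacuum drying, you have three hours to capture. Combine roughly 400 cells per sample for ultra-low-input poly(A) libraries.

As the procedure comes from just one group, first confirm fluorescence and RNA integrity on a spare dried section. Before ranking, look for about tenfold enrichment of microglial markers over whole cortex. Neighbouring processes get captured too, so validate your chosen receptor by in situ hybridization before breeding.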